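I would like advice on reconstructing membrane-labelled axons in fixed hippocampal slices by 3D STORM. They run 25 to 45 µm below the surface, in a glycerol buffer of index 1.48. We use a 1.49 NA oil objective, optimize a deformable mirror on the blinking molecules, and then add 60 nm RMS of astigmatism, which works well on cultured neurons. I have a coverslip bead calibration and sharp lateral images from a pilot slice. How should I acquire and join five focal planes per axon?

Let the astigmatism rise with depth. Even at index 1.48, higher-order spherical aberration remains after correction and rounds the spots. With 60 nm throughout, your bead calibration could flatten each plane into a separate slab, however sharp it looks laterally. Recalibrating cannot restore precision, because z error is roughly the uncertainty in wx − wy divided by its slope against z.

1. Take your bead curve of wx − wy as the target.
2. Simulate spots at depths d spanning 25 to 45 µm, using the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Here ns and ni are the sample and oil indices, and ρ is normalized pupil radius. Keep NAρ below ns.
3. Refocus and remove only the modes your mirror corrects.
4. Add trial astigmatism amplitudes, fit with your usual software, and tabulate whichever reproduces the target at each depth.
5. At each axon, measure depth, correct aberrations, add the tabulated amplitude and record overlapping planes.
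6. Assign z, correct drift and focal shift, and merge.

Check that overlaps coincide and axons appear hollow.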